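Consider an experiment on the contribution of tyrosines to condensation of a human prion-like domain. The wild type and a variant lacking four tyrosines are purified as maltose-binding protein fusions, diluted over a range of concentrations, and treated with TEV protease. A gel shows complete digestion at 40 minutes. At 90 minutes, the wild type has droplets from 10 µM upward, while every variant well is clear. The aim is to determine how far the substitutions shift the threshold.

Weakly interacting prion-like proteins can remain clear for 10–12 hours after complete cleavage, even at concentrations that eventually yield droplets, probably because nucleation is slow. The 90-minute images therefore place no lower bound on the variant's threshold. Seal both series immediately after adding protease, hold the temperature constant, and compare them at one shared time, at least 12 hours later. That interval rests on limited evidence, so look again at 24 hours and keep waiting if droplets have reached lower concentrations. Report apparent thresholds together with the incubation time.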